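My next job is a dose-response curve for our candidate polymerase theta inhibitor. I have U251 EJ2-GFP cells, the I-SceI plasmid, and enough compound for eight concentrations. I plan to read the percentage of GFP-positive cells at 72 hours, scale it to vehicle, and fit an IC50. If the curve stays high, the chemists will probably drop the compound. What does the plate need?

I need to know that green means repair. Birabresib lights up this line without I-SceI, and if our candidate did likewise, added background could hold the curve up while repair fell. Scaling to vehicle wouldn't fix that.

I'll duplicate all eight concentrations and vehicle without nuclease, also for 72 hours, and do likewise for any later compound or reporter. If background stays level, I'll fit the curve. If it rises appreciably against the usual I-SceI signal, the readout is confounded, and I'll build the curve with pre-cut, non-replicating reporter plasmids instead.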